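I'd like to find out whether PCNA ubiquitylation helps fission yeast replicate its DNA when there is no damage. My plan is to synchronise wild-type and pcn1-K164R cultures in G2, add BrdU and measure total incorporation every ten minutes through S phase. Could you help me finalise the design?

In undamaged fission yeast, K164R slows bulk replication, whereas deleting the ubiquitin ligase Rad18 does not. The substitution probably harms PCNA itself. Your pair of strains would therefore exaggerate what Rad18-dependent ubiquitylation contributes.

Labs differ in their results, so check by running wild type, K164R, rad18Δ and rad18Δ K164R together, scoring S-phase entry apart from progression. Losing Rad18 delays late-replicating regions, which total incorporation misses, so sequence the BrdU time course too. Attribute to Rad18-dependent PCNA ubiquitylation only the defect both single mutants share, provided the double is no worse than K164R.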